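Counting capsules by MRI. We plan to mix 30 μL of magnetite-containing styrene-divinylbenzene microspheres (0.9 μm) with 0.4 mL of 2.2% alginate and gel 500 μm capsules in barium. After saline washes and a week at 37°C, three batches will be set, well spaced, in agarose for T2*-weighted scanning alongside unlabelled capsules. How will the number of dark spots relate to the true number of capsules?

I first want to know whether the label stays put for a week, since escaped microspheres could leave capsules invisible or create spots elsewhere. Alginate gel has pores of roughly 5–20 nm, with perhaps some reaching a couple of hundred nanometres, so a rigid 900 nm sphere cannot diffuse through it. Substantial release would require the capsules to break down, which is unlikely for barium alginate over this period. The washes should remove most loose surface particles, and the magnetite itself is held within the polymer.

Next I ask whether every capsule gets enough label. A 500 μm capsule holds about 65 nL, so 0.43 mL makes roughly 6,500 of them. If I assume a typical stock of around 1% solids, each receives tens of thousands of microspheres, or very roughly 10 ng of iron. That is ample for T2* contrast, and even a tenfold weaker stock would leave no realistic chance of an empty capsule in a well-mixed batch. A capsule would have to lose nearly all its label to disappear.

That much iron makes me consider blooming, because each void will be larger than its capsule, perhaps a millimetre or a few across depending on field strength and echo time. Close neighbours would merge, but these are deliberately well spaced. Air bubbles could add false spots, although they should be rare in carefully poured agarose, and the unlabelled samples will show whether they matter.

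I therefore expect the number of dark spots to match the number of labelled capsules essentially one to one in all three batches, counting a void that spans adjacent slices only once. The spots will overstate capsule size, while the unlabelled capsules will be faint or invisible against the agarose.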